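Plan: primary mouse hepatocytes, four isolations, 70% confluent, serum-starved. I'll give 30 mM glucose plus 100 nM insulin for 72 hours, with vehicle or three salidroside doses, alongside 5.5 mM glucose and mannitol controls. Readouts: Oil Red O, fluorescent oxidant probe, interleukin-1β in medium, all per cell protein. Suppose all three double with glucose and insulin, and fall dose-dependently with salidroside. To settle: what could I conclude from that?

Three readouts falling together could simply mean that salidroside is killing cells. But each is expressed per cell protein, so having fewer cells would not by itself lower them. Injury also tends to raise oxidant signals and release interleukin-1β, which is the wrong direction. The protein values I already collect will reveal any substantial cell loss, so toxicity is a poor explanation for this pattern.

Mannitol covers the extra osmolarity. If those wells resemble the 5.5 mM controls, I can attribute the doubling to glucose plus insulin. The two were added together, so the claim applies to the combination.

The isolation is the unit of replication, giving n = 4. I'll average wells within each isolation, test the dose trend with isolation as a blocking factor, and report how much of the rise each dose removes.

These measurements describe outcomes in the whole culture. They don't establish whether lipid, oxidants and cytokine drive one another, or identify the pathway or cell type behind the interleukin-1β.

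With the pattern consistent across isolations and mannitol flat, I could conclude that high glucose plus insulin roughly doubles neutral lipid, oxidant signal and interleukin-1β release in primary mouse hepatocyte cultures over 72 hours, and that salidroside attenuates all three in a dose-dependent way.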